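Fission yeast diploids made from standard h⁺ and h⁻ parents by ade6 complementation can give mixed populations on nitrogen starvation, even when wild type. Some cells fail to express both mating types, some mate, and others respond asynchronously, which complicates flow cytometry. A bulk DNA histogram cannot distinguish a replication block from cells that never entered meiosis, or replicated cells from fused pairs. How common such cells are, and how often they change a conclusion, isn't established.

Selecting at ade6 does not enforce mat1 heterozygosity. Instability of mat1, through switching or mitotic recombination, is the likely source of the mating and single-mating-type cells, although haploids from premature meiosis could also contribute.

For a more uniform population, use P and M parents that both carry the nonswitching H1Δ17 mutation, each linked to a different antibiotic marker. Mate them on malt extract medium, streak the next day onto yeast extract medium with both antibiotics, and pick double-resistant clones. Otherwise wild-type diploids then activate both mating types more uniformly, do not mate, and sporulate within 24 hours of starvation. DNA analysis can use all nonclumped cells. The benefit may come partly from the selection, so keep both features. The method requires new parent strains and does not ensure synchrony.

A workable starvation protocol for either diploid type starts with fresh cells at OD600 0.025 in 20 ml of minimal sporulation liquid (MSL) with nitrogen but no amino acids. Grow overnight to 0.3–0.5, wash three times in nitrogen-free MSL, and resuspend in 25 ml at 0.5. Use starved mei3Δ and mei4Δ diploids to locate the 2C and 4C peaks, respectively, and confirm meiosis by microscopy.

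The heterogeneity is known for starvation in MSL, and its extent may depend on your parents and culture history. By default, use fresh diploids, inspect them for mating and sporulation, and gate out clumps.

To assess existing strains, starve several independent wild-type isolates for 24 hours and score about 200 cells each. If nearly all sporulate without mating, keep them, but inspect your mutants too. Otherwise, add fluorescent map3 and mam1 promoter reporters, which mark P and M expression, and compare DNA profiles with and without gating for small, double-positive cells.

Gated this way, ordinary ade6 diploids give the same qualitative answer about arrest versus replication as H1Δ17 diploids, although gating takes two fluorescence channels and discards cells. They also suit vegetative dominance tests unrelated to mating, and standard haploids are fine for studying fresh zygotes. Keep existing strains for those purposes. Build H1Δ17 diploids for a new meiosis project, or when your conclusion rests on a partial block or a small timing difference.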